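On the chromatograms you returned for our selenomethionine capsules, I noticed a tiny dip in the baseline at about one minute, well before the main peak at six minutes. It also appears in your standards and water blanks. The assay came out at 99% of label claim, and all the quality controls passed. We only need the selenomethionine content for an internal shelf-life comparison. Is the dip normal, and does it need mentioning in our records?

Yes, the dip is normal, and it doesn't affect your result. At about one minute, it is almost certainly the injection solvent passing through the detector. That liquid differs slightly from the mobile phase and briefly disturbs the baseline, which is why it also appears in the standards and water blanks. It is well clear of the selenomethionine peak at six minutes.

It doesn't need a mention in your records. Just file the report and chromatograms as usual, and use the 99% result in your shelf-life comparison.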